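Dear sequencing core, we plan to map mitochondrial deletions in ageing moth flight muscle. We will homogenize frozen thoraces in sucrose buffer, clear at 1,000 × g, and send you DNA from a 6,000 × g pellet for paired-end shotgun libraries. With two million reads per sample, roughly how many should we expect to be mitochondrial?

Dear colleagues, any estimate depends on what is in a fraction defined solely by how fast it sinks. One criterion cannot separate things that both satisfy it, and the expected one usually gets the credit. Plant chemists can misname the pigment gomphrenin I as betanin in this way, because the two have equal masses and almost the same absorbance.

Your criterion is also met by nuclear DNA, probably in small or broken nuclei. So much survives 1,000 × g in moth thorax that your pellet will be no more mitochondrial than the starting tissue. If your baseline is around half a percent, expect about ten thousand useful reads or fewer. Uncommon deletions could then look absent.

Please keep the 6,000 × g supernatant, spin it at 13,000 × g for 10 minutes at 4 °C, and send DNA from that pellet. It may give around half a million mitochondrial reads. First compare intermediate forces of 2,000, 4,000, 6,000 and 8,000 × g in your species, using qPCR for a mitochondrial and a single-copy nuclear gene. Send the best final pellet with sufficient DNA for a pilot run, since qPCR can overstate the gain in reads.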